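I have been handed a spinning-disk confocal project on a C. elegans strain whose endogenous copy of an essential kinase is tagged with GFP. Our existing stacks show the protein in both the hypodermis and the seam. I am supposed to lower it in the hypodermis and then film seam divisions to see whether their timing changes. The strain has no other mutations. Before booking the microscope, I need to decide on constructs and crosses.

A hairpin against the GFP tag should knock down the tagged kinase. My first instinct is that systemic RNAi would empty the seam too, but contact between tissues doesn't guarantee that. A hypodermal hairpin can silence GFP strongly with no visible seam loss, and using a confocal doesn't alter the biology. I'll keep this background and expect a bright seam.

The promoter is my most important choice. I want dpy-7syn1, which is hypodermis-specific thanks to two altered GATA sites. The native version has weak activity in dividing seam cells, exactly the ones I'll film, although whether that causes knockdown is untested. If I later need a seam driver, I'll use the srf-3 first intron with minimal pes-10.

After the promoter come an outron, the sense arm, an intron spacer, the antisense arm and the p10 3′UTR. I'll amplify a few hundred exonic base pairs from our tag, avoiding BpiI and Esp3I sites. With an entry site for each enzyme and non-palindromic overhangs, a single Golden Gate reaction will place both arms.

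I'll validate the driver on ordinary GFP reporters for both tissues first, so kinase loss can't confuse the result. A red co-marker will tell me who carries the array. Non-carrier siblings will set the laser power and exposure for each tissue, and those settings stay locked, because chasing faint hypodermal signal could saturate the seam. Silencing varies, so I'll call each animal's signals absent, reduced or unchanged.

Then I can compare division timing in tagged carriers and their non-carrier siblings, checking that overall growth is normal.

Seam sparing rests on thin, qualitative evidence, and experience elsewhere is mixed, with clear spread from some other tissues. I'll therefore measure seam intensity for modest losses with every new driver, array dose and stage. If it drops, I'll repeat in a sid-1 mutant. Recovery would implicate transport, and no recovery would make me suspect promoter leakage.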